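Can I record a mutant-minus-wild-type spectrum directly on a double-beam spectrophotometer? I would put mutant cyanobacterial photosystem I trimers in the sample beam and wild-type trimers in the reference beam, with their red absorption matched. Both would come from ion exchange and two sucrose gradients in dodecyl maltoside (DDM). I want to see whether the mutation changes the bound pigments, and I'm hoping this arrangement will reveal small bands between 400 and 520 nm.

You can, but the reference beam cancels only what the cuvettes share. Synechocystis trimers can come through that purification with different loads of loosely bound carotenoid. More in the wild-type cuvette gives a negative band at 350–520 nm, however good the optics. This is known for one mutant and its wild type, so allow for it in your pair.

Record the direct difference and each sample against buffer, then repurify both. Mix each stock with an equal volume of 30 mM Tricine-NaOH pH 8, 75 mM NaCl, 0.05% DDM. Centrifuge through 10–30% sucrose in the same buffer for 12 hours at 242,832 × g and recover the trimers. This strips out most of the loose-carotenoid signal while barely affecting the red chlorophyll difference.

Repeat the scans. For both stages, use the individual spectra to set the 550–750 nm areas in proportion to each complex's chlorophylls per monomer. Loose pigment will show as a blue-green band that fades while the red difference holds. Take your bound-pigment assignments from the repurified pair.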